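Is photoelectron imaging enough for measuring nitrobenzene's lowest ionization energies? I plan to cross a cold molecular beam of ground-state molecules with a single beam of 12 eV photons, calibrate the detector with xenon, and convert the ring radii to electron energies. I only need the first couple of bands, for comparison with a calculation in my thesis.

Yes, it is. Imaging needs support from transient absorption when you pump nitrobenzene, follow its relaxation with a multiphoton probe, and are tempted to call an absent step too fast to detect. You have no pump, so there are no excited intermediates to overlook, and one 12 eV photon comfortably reaches the lowest cation states near 10 eV. Reconstruct the images, apply your xenon calibration, and subtract each electron kinetic energy from the photon energy. Report the band maxima as your vertical ionization energies, noting any overlap.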